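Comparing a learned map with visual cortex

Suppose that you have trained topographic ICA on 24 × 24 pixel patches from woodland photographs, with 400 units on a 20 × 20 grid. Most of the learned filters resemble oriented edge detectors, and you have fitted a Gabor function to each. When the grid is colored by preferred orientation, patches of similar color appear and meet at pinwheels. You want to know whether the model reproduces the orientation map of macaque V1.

Redraw the map in visual space before judging it. Place each unit at its fitted receptive-field center, color it by orientation without smoothing, and test whether similar orientations cluster more than they do when shuffled among those centers.

A grid can represent cortex only if it is smoothly retinotopic, as V1 is. Topographic ICA is retinotopic only locally, so distant grid patches with orthogonal preferences can view the same spot. Expect its domains to dissolve into a salt-and-pepper mixture. Compare pinwheels and spacing with the macaque's only if the domains survive.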